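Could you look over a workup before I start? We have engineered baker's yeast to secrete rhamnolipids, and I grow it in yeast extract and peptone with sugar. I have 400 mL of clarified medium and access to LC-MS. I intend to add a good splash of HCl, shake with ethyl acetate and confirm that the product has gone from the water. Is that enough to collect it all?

Empty water won't tell you that. Peptides encourage a layer between the liquids that appears to hold rhamnolipid, so removal can be nearly complete while recovery is poor. Both strong and insufficient acidification can worsen it.

Move to minimal medium if your yeast allows, because with peptone, pH adjustment alone may fail. Then replace the splash with a measured adjustment. The usual target of 3 comes from limited experience with Pseudomonas putida, so find your own.

Keep an untreated sample, and set triplicate 10 mL portions to pH 2, 3, 4 and 5, correcting overshoots with NaOH. Add 2 mL of ethyl acetate to each, shake at about 250 rpm for 30 minutes at room temperature, and spin. Note the boundary and both liquid volumes.

Quantify the untreated sample and both phases, converting concentrations to masses with those volumes. Choose the pH that puts the largest share of the starting mass into the solvent and leaves the least middle layer. Save that layer. A wash with fresh solvent is sensible, though unproven, so assay the wash separately.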